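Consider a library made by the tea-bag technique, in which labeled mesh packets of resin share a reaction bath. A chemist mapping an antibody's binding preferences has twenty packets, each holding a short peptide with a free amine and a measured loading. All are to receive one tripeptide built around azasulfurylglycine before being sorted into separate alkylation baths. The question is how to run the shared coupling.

The customary choice is to activate the tripeptide acid directly, but this can leave most chains in every packet two residues short. While the sulfonyl-bound hydrazide nitrogen bears hydrogen, the fragment can come apart and donate only its N-terminal residue. Leaving out base is unreliable, since carbodiimide alone can cyclize such fragments to sulfahydantoins.

The remedy is to mask that nitrogen temporarily. The tripeptide tert-butyl ester, carrying N-terminal Alloc, is treated with 1.2 equivalents of Fmoc-OSu and 1.4 of sodium carbonate in aqueous dioxane, for 1 hour at 0 °C and 18 hours at room temperature. Chromatography and ester cleavage with TFA furnish the acid, which is coupled for 18 hours with DIC and HOBt in DMF, using 1.25 equivalents of all three. The packets are capped with acetic anhydride before piperidine removes Fmoc. Alloc stays in place throughout the ensuing alkylations.

Experience is confined to one peptide family, so cleaved samples should be examined by LC-MS before sorting. Ninhydrin cannot distinguish the outcomes, because both consume the amine.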